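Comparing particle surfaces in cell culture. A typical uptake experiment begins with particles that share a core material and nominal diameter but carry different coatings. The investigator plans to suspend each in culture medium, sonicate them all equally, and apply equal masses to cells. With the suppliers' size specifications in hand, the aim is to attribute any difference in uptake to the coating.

Equal handling does not guarantee equal dispersion. In RPMI 1640 with 5% fetal bovine serum, Magsphere's roughly 50 nm aminated polystyrene beads at 1 mg/mL aggregate under cup-horn sonication, whereas their plain and carboxylated counterparts remain mostly single. Surface and particle size then vary together. Those aminated beads should only be vortexed, immediately before use, and even so they aggregate somewhat over 24 hours at 37°C.

Whether other particles or media behave this way has to be determined case by case. Halve a fresh suspension in the exposure medium, vortex one half, and sonicate the other. Read both at once by dynamic light scattering, together with particle-free medium handled both ways. Good dispersion gives one dominant peak near the expected diameter and a polydispersity index, or distribution breadth, of about 0.2 or below. If neither half qualifies, review the stock, medium and concentration.

Verify single particles by electron microscopy, and repeat the sizing after the exposure period to allow for drift. Assign each material the mildest treatment that disperses it well, even when the treatments differ.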